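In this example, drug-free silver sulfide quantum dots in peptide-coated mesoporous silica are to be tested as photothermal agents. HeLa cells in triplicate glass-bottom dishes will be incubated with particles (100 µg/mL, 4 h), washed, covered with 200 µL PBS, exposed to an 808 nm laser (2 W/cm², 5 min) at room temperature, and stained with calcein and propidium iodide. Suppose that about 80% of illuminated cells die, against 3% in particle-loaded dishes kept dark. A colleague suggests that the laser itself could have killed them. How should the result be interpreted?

Your dark dishes show that the particles alone are tolerated, but they don't test the light, so your colleague's suggestion deserves a calculation. Using 808 nm relies on the sample having little absorption of its own. That can fail in pigmented or blood-rich tissue, but HeLa cells, PBS and glass are all nearly transparent there. Water absorbs roughly 2% per centimetre, so 2 W/cm² for five minutes would warm the PBS by about 3 °C even with no heat loss. The small volume doesn't worsen this, because a thinner layer also absorbs less. Rapid killing from room temperature would need a rise of roughly 25 °C or more, and direct photodamage to unpigmented cells is also very unlikely to reach 80% at this exposure.

The stain relies on esterase activity, membrane integrity and an unobstructed visible signal. Silver sulfide could absorb some calcein fluorescence, but it emits in the near infrared and would not produce red nuclei. Your dark dishes contain the same particles and read 97% live, which largely disposes of that concern.

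I would interpret the result as particle-dependent killing triggered by light, most plausibly photothermal. A particle-free dish given the same illumination is worth including to answer your colleague directly, and I would expect it to stay near the 3% background. Recording the temperature in both dishes would help support heating as the mechanism.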